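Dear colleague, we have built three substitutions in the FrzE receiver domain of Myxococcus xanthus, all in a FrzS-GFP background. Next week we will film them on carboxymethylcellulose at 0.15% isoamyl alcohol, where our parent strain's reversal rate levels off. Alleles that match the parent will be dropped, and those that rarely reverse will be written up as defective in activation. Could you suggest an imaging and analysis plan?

Your only dose sits on the wild-type plateau, and the domain you have altered is a brake. At that dose, losing the brake can nearly eliminate reversals, probably through over-signaling. The alleles you call defective in activation could be your most active ones.

First, titrate all strains and a kinase null from zero through 0.15%, sampling densely near 0.075%. A disabled brake should give more reversals than the parent at the bottom of the range and fewer at the top. The crossing point may shift with your conditions, so leave the curve shape unconstrained.

Second, and most important, put each collapsing allele into a frzZ deletion. Removing this amplifier should restore moderate high-dose reversals if signal was excessive, but should not help if it was lacking. Run the deletion alone alongside.

Third, combine the alleles with hyperactive FrzCD. Collapse without alcohol argues against toxicity.

For imaging, take frames every 15 seconds for at least 10 minutes per cell. Accept a reversal only when FrzS-GFP changes poles, and divide accepted events by tracked time.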